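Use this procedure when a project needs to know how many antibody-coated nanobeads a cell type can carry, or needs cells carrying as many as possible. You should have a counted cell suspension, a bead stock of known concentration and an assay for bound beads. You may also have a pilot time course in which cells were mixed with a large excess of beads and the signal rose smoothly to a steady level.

Keep replacing the beads until loading stops increasing. The steady level in a pilot can be two- to threefold below capacity, even with about 95% of beads unbound. One plausible reason is that antibody number and orientation vary, so the few effective beads are used up early.

1. Prepare parallel tubes for one to five rounds, each with a million cells in 100 µL of cold PBS containing BSA. Separate tubes show what each round contributes.
2. Add 70,000–200,000 beads per cell. Calculate the mass from your own product's count per microgram, because products differ.
3. Hold at 4°C for 30 minutes, mixing gently every 10 minutes. Cold limits internalisation, and mixing keeps cells suspended.
4. Centrifuge at 300 × g for 10 minutes and discard the supernatant. Resuspend continuing samples with fresh beads and repeat the incubation. This step matters most, because extra time in used suspension is unlikely to add much.
5. Wash each finished sample twice by centrifugation so that free beads are not counted. Measure beads per cell, for example by iron assay, with cells in the bead standards to match the samples.
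6. Process antigen-negative cells alongside, because nonspecific binding grows with every round.
7. Include one incubation with the same total dose and duration. This separates the effect of replacement from that of more beads and time. The check is worthwhile because support for the procedure comes from few antibodies and one bead source.
8. Record capacity where further rounds bring no gain above background. Three rounds are a reasonable default, and the first plateau stands if fresh beads add nothing. Otherwise, label it an apparent plateau and state the dose.

Do not accept a packing calculation as proof of saturation, since reasonable assumptions change it severalfold. Routine separations that already recover enough cells need no extra rounds.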